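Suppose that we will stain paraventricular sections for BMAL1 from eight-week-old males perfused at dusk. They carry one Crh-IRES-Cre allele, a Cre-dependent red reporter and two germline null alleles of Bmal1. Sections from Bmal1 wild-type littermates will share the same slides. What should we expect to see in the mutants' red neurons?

A marker need not guarantee a second event in the same cell, just as a cell expressing one of several transfected plasmids often lacks another's product. Cells that escape a manipulation then weaken its effect. In Bmal1(fl/fl) mice, a single Crh-IRES-Cre copy can leave BMAL1 and corticosterone rhythms intact, probably through incomplete recombination. Reports conflict, so that cross needs checking by staining, and may need two copies.

Escape, however, requires a functional gene that Cre must remove from each cell. These mice inherited the null alleles, and Cre merely supplies the colour. Keep it heterozygous, stain as usual, and expect no specific BMAL1 signal in the mutants' neurons, red or otherwise.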